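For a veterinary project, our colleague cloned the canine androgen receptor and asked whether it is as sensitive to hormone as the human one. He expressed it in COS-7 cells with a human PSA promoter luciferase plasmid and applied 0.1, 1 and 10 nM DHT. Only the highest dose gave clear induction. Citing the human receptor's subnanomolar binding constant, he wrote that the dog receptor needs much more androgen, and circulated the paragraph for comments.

The comparison sets a transcription curve against a binding constant, so it cannot establish a species difference. Human receptor can behave just this way on PSA in COS-7 cells, giving almost nothing at 1 nM and strong induction at 10 nM. On a simple tandem-element promoter, that same receptor works well at 1 nM. The promoter helps determine both how much hormone is needed and how abruptly the signal rises.

He should run dog and human receptors side by side on both reporters. The human curves are essential, because the PSA pattern is not consistent across laboratories and needs checking in his hands. A suitable series is vehicle plus 0.1, 1, 2, 3, 5, 10, 30 and 100 nM, fitted with a variable Hill slope. He should adjust signals for receptor protein and scale them to the human receptor in vehicle.

If both receptors activate the tandem reporter at 1 nM while neither activates PSA, his flat wells probably came from the promoter. A species claim requires a reproducible shift between receptors on the same reporter.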